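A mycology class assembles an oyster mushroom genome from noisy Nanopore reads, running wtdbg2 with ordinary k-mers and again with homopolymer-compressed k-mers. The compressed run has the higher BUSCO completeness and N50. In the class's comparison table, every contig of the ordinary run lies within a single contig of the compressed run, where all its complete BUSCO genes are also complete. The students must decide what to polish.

Discarding a lower-scoring assembly is costly when it holds genes missing from the better one or spans its breaks. Different seed types can produce that pattern, and merging may then improve on both inputs. This is why gene identities and alignments matter more than totals.

Here, however, the ordinary run is wholly contained in the compressed run, genes included. It offers no additional BUSCO gene and links no separate contigs. The students should simply keep the compressed run and polish it in the usual way.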